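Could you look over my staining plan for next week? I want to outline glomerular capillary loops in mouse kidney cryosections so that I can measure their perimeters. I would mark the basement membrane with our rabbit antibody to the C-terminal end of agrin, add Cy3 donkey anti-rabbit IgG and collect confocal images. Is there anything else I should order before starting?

Your reagents are sufficient. This primary does label mouse glomerular basement membrane very sparsely when its secondary carries 12 nm gold, and that application needs a goat anti-rabbit bridging antibody followed by anti-goat gold. You are detecting with Cy3, so no gold conjugate is involved, and ordinary fluorescent staining shows agrin readily in this matrix.

Block the sections, incubate with the primary and wash. Add the Cy3 secondary at its usual dilution, wash and mount. Then collect your confocal images and trace the loops as planned.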